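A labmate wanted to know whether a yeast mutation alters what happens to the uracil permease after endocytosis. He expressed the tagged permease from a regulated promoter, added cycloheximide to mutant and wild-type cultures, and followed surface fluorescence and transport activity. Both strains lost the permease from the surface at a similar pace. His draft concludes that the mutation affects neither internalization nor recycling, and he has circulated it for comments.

The claim about recycling does not follow. Cycloheximide makes Fur4 recycling undetectable even in vps37Δ, an ESCRT mutant that otherwise returns it efficiently. A strain with excess recycling could therefore give exactly these curves. They argue only against a substantial internalization defect.

He should repeat the work using promoter shutoff, with 90 minutes in galactose followed by 20 in glucose. After about an hour of carbon starvation has emptied the surface, he should split each culture between glucose alone and glucose with 0.1 mg/ml cycloheximide. Images and uptake, expressed as a percentage of the pre-starvation value, should be collected at 3, 10, 30 and 60 minutes. The drug-free half reveals recycling. He needs vps37Δ as the positive control, since wild type delivers the permease to the vacuole. Evidence for the block is narrow, and the treated half checks it in his strain.

His existing curves then become useful. If clearance triggered by 40 µg/ml uracil is delayed while clearance in cycloheximide is normal, increased recycling is the likely explanation.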